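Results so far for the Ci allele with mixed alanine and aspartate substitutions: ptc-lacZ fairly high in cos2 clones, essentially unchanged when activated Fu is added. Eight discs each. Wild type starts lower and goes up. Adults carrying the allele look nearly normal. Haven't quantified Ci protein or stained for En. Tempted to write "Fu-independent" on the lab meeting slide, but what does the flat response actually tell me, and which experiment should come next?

The flat response tells you only that added Fu doesn't raise this reporter without Cos2. Ci missing some Fu sites can stay flat or even fall in cos2 clones yet respond when Cos2 is present, probably because Cos2 helps Fu work through the remaining sites. My best bet is that your aspartates partly mimic activation while the lost sites prevent a further rise here. But ptc-lacZ could be near its ceiling, and the higher baseline could reflect more Ci protein. For the slide, I'd write "Elevated activity in cos2 clones, with no detectable increase from activated Fu," and show all eight discs as points.

Next, test both alleles with and without activated Fu in smo clones that retain Cos2, alongside your cos2 genotypes, ideally also smo mutant. A rise only with Cos2 means the allele still responds but needs its help. Normalise ptc-lacZ to the stripe in wild-type discs stained alongside, since the allele may alter its own, and score anterior clones well away from the border in late third instar.

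Stain for En and full-length Ci too. En needs more Ci activity than ptc does, so if Fu induces it, the allele still responds. If En stays off while wild type turns it on, the allele is below full activation in that background. High En in both conditions suggests it is already strongly active. Remember that activated Ci turns over faster, so weak staining needn't mean low activity.

To earn "Fu-independent," show that the allele sustains border ptc-lacZ in a kinase-defective fu background, where wild type drops. Even an allele that barely responds in clones can depend on Fu there. The nearly normal adults don't settle this, since processing and Cos2 could still regulate the protein, and they are only informative if the allele is their sole source of Ci.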